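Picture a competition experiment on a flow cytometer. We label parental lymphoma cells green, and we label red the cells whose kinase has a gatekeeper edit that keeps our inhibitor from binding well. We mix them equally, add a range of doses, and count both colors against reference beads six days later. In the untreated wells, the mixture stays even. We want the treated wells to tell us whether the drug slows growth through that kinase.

You expect red to take over, and if it doesn't, you will want to call the drug off-target. But consider what the edit may have done. Gatekeeper changes often weaken a kinase. A red cell with half the activity may keep pace by relying on a second kinase. If our drug blocks that one as well, red has gained protection in one place and become vulnerable in another. It can tie, or even lose, and sharing a well does nothing to fix that.

So go to the enzyme first. Measure how well each version phosphorylates a separate substrate, without drug, per amount of protein. Don't settle for autophosphorylation, which can persist in a poor enzyme, or ATP consumption, which lumps the two together. Try several substitutions and take the resistant one closest to normal.

Then list the paralogs and coexpressed pathway kinases, and test your inhibitors on them, beginning with the small gatekeepers.

Now set up four dose series, using independent red clones. One is your drug. The two that explain its behavior are a selective inhibitor of the suspected backup and another target inhibitor, resisted by the mutant, that leaves the backup alone. The fourth is an unrelated drug.

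Fit each color's absolute counts and divide the red EC50 by the green EC50. Build confidence intervals from the log ratios of independent experiments, with enough repeats to see a 1.5-fold change.

If red wins only under target inhibitors, that supports on-target action. If red loses under your drug and the backup inhibitor, but under neither of the others, suspect compensation. That means the contest was confounded, and the mechanism in green cells remains open. A tie with a weakened enzyme is inconclusive.

I should add that this account was inferred from drug responses for a single kinase. Check it yourselves by measuring substrate phosphorylation in treated cells and asking whether restored kinase activity removes red's disadvantage. Flat backup transcript levels won't rule it out.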